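Colony after colony carries a damaged insert when certain phage-defence genes are cloned in an everyday E. coli strain. The same assembly can be recovered intact in another strain, possibly because the active system harms only the first. What comes out of a construction depends on what its host can live with, as well as on what was built.

Exercise.

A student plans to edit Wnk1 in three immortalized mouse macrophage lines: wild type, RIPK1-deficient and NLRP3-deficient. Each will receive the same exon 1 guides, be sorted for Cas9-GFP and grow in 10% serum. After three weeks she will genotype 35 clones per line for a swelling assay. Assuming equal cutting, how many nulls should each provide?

Solution. Each edit, like each plasmid, must persist through colony growth to be seen. The null genotype corresponds to the intact defence system, and the three lines to alternative hosts. Which host is tolerant takes specific knowledge. WNK1 loss worsens ion depletion and promotes NLRP3 activation, probably causing pyroptosis, and removing RIPK1 doesn't help. The first two lines should therefore give few nulls or none, making editing look ineffective. The third should give around seven, though that estimate is rough.

An intact inflammasome appears to exclude stable Wnk1 knockouts, while removing NLRP3, ASC or caspase-1 allows about one clone in five to be null. She should concentrate on the NLRP3-deficient line, verify nulls by sequencing and immunoblot, and use sibling controls. For inflammasome experiments, she should instead treat expanded floxed Wnk1 CreERT2 cells with 4-hydroxytamoxifen for 48 hours and assay them uncloned.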